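Lysozyme, a wall-digesting enzyme, can turn bacteria round without necessarily finishing off their walls. I read that adding it only to intact cells can leave purified envelope complexes swamped by wall-binding proteins, probably tethered to scraps it never reached. The advice is to digest after detergent has exposed the wall.

In proteomics, brief treatment with trifluoroacetic acid kills Staphylococcus aureus and gives a normal protein yield, yet far fewer peptides are identified than after beating with beads. Possibly the wall is incompletely broken. Both treatments look finished from outside while some material apparently stays shut away.

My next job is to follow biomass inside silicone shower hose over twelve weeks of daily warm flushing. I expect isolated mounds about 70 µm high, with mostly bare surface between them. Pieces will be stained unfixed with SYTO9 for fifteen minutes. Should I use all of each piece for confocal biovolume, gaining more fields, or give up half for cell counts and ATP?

The dye must get inside a mound, much as the enzyme and acid must get at a wall, and a bright surface proves as little as a dead cell. On drinking-water PVC, clusters can stain only outside, probably through poor penetration, even at a tenth coverage and under 80 µm tall. Biovolume can then miss a four- to tenfold rise in cells. For silicone this is only a suspicion, but I could mistake growth for a steady state, and extra fields would repeat the error.

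I can't break the mounds open and still image their structure, so I'll split the pieces. One half gets XZ and YZ inspection of its largest mounds at every sampling. The other gets three minutes of sonication, scraping and rinsing, with the pooled liquid going for flow cytometry and intracellular ATP. If mounds are hollow, those will set the trend and biovolume will be a lower bound.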